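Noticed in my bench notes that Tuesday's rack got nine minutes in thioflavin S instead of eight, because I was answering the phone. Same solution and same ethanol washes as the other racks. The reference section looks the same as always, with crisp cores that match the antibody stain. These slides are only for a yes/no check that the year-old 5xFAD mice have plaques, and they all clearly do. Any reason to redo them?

No, there's no reason to redo them. Eight versus nine minutes is well within the tolerance of thioflavin S staining, which depends more on the dye concentration and ethanol washes, and those were unchanged. Your reference section confirms that the stain worked, and an extra minute couldn't create the obvious plaques you're seeing in year-old 5xFAD mice. Leave the nine minutes in your notes and use the slides as they are.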